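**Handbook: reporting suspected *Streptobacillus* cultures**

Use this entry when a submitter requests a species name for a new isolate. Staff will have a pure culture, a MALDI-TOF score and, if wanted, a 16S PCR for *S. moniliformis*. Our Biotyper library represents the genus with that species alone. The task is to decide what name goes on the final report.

1. Record scores of 2.0 or more as "*Streptobacillus* sp.", even with a positive PCR. A sister species can pass both tests. Low scores don't exclude the genus.
2. Compare roughly 1,480 bases of 16S with type strains. Members show 99.8–100% identity and sisters about 98–98.6%, so a 97% or 98% cutoff can merge them.
3. Build a maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB*, with 100 bootstraps, type strains and confirmed isolates. It separates relatives that the quick tests miss.
4. For uncertain placements, calculate average nucleotide identity to the type genome in both directions. Species divide at 95–96%.
5. Check our system by sequencing 16S from several high scorers and a confirmed control, because laboratories' findings differ and the error's frequency is unsettled. Matches of at least 99.8% support those calls without proving that the library rejects sisters. A separate branch, with the control matching, needs step 3 or 4.
6. Issue the name *S. moniliformis* when the sequences place the isolate within that species. Otherwise, retain "sp."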